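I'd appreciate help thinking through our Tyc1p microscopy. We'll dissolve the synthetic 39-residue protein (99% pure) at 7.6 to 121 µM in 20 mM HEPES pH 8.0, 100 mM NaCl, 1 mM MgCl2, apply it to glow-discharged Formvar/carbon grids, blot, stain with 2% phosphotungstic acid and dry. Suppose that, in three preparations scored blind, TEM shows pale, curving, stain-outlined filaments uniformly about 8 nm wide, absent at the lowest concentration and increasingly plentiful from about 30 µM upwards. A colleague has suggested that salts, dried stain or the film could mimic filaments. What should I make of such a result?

I'd start by asking what the suggested mimics would look like. Dried salt and phosphotungstate usually give crystals, dense granules or irregular patches, while film wrinkles and cracks vary in width. Pale, curving strands of a constant 8 nm look like material excluding stain. The buffer, stain and film are also the same at every concentration, so to explain this result they would have to produce uniform filaments only when enough protein is present, in three preparations. Protein can alter how stain spreads, but I wouldn't expect that to create such regular structures. An impurity seems unlikely too at 99% purity.

I also wonder whether adsorption and drying could drive assembly by concentrating the protein. That could shift the apparent threshold, but blotting removes most of the liquid and drying is quick, so I think filaments already present in solution are likelier.

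I would take this as good evidence that Tyc1p assembles into filaments about 8 nm wide in a concentration-dependent way under these conditions. A buffer-only grid would cheaply answer your colleague, and I'd expect it to show no filaments. I'd report 30 µM as the approximate concentration where they become readily visible, since a true critical concentration needs a solution measurement such as sedimentation.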